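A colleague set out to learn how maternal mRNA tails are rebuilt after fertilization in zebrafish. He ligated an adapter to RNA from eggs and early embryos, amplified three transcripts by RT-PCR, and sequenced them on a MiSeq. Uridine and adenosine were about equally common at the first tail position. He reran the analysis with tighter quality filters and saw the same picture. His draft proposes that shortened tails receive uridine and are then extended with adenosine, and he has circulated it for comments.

The proposal needs evidence from a library made another way. Refiltering shows that the pattern is stable within these reads, but every one of them came through the same ligation and PCR. That workflow can yield abundant first-position uridine where other methods find only a few percent.

My main request is ribodepleted RNA-seq of eggs and embryos at the same stages, prepared without adapter-anchored, gene-specific amplification. A few dozen reads across each junction would reveal a gap of that size. Cloning the existing products for Sanger sequencing would check the instrument and pipeline, but would carry over any preparation bias. Direct RNA sequencing would add an unamplified view, provided scattered uridines are treated as possible homopolymer errors.

Before comparing datasets, he should state whether his reverse transcription primer ends in thymidines. Such a primer prefers A-ended tails and cannot give fair counts of those ending in, or consisting of, uridine. He should also define tails in merged reads as everything between UTR and adapter, confirm the boundary in the genome, and express uridine at each position as a fraction of tails that reach it.

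The revised draft should give counts by transcript and method, with separate verdicts on the existence, abundance and placement of non-A bases. Finding some mixed tails in both libraries would not confirm enrichment at the junction.

If that enrichment holds, he should show individual reads with uridine followed by adenosine before arguing for sequential addition. If it fails or remains untested, he should remove the model and describe an amplicon result that may be technical. Either outcome is possible, since the discrepancy is poorly characterized and has no known cause or correction factor.

His length analysis may stand regardless. Sequenced lengths tend to run short, so he should verify on a gel the direction of change between stages processed side by side.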